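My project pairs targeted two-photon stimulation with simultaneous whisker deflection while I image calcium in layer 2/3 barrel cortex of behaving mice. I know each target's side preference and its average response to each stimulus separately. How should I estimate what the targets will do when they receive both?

Split them by tuning first. For cells strongly driven by the contralateral whiskers, add the light and whisker responses and leave the sum intact. For untuned and ipsilateral-preferring cells, add them and subtract about 0.1 ΔF/F.

Touch suppresses targets selectively, so a shared discount undershoots the driven cells, while plain addition overshoots everyone else.

Treat 0.1 as provisional, because the evidence is limited. To check it, interleave light, whisker, combined and blank trials, then subtract each class's combined response from the sum of its separate ones.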